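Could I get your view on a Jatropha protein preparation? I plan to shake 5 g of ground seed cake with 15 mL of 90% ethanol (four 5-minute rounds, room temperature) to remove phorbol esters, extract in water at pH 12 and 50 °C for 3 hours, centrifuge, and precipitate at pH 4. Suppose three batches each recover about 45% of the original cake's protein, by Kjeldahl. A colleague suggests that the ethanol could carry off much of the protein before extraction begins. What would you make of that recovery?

Let's put the fraction on the board: nitrogen in the precipitate over nitrogen in the original cake. Since we compare against unwashed cake, anything the ethanol removes is already counted as a loss. It could lower our recovery, but it cannot inflate it.

How much could it remove? Jatropha protein is mostly glutelins, globulins and albumins, which barely dissolve in 90% ethanol. The alcohol-soluble prolamins are a minor fraction, and even they prefer wetter ethanol. To explain much of the missing 55%, the washes would have to take tens of percent, whereas my rough estimate is a few percent, provided we don't decant fine solids.

Does Kjeldahl treat both sides equally? The conversion factor cancels if we use the same one, but non-protein nitrogen doesn't, because the cake contains some that won't precipitate. If that is roughly 5–10% of its nitrogen, true protein recovery would be 47–50%, which tells the same story.

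So we can take about 45% as a credible overall recovery of crude protein. The rest is most likely in the extraction residue and the pH 4 supernatant, so we should look there to improve yield. Substantial loss into the ethanol is unlikely, and the washes can stay.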